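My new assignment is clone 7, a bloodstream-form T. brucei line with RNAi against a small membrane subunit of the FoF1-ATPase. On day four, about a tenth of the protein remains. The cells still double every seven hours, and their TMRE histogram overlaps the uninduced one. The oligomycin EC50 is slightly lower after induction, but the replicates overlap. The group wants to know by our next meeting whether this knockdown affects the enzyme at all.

That remaining tenth could be enough to maintain the potential, and oligomycin barely distinguishes such cells from controls. I will challenge their ATP import with carboxyatractyloside, an ADP/ATP carrier inhibitor that can turn a marginal difference into a tenfold or larger one. I will run paired resazurin titrations up to millimolar doses and compare EC50(uninduced)/EC50(induced) with parental variation. Few knockdowns have been tested this way, so I want an OSCP knockdown alongside. Before attributing any shift to the ATPase, I will blot for intact complexes and the carrier.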